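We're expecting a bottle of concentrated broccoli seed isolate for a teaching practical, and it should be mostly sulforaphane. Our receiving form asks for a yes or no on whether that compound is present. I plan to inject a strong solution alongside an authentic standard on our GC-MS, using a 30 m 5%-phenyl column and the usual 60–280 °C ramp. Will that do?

Yes, your usual ramp is suitable. It would be a concern if you needed a concentration, because oven heat converts some sulforaphane to 3-butenyl isothiocyanate inside the column. For quantitative work, I'd have you keep the oven at 150 °C until it eluted. Your form asks only about presence, and with so much material, partial loss won't change that answer.

Run a solvent blank, the standard, another blank and then the isolate, all in full-scan mode with identical settings. A 225 °C inlet with a 20:1 split is appropriate. Check that the sample peak agrees with the standard in both retention time and mass spectrum, and that the preceding blank shows no carryover.

You may see a broad hump just ahead of the peak. It can form during the run, so don't reject the bottle over it or treat the area percentages as purity. Use the normal program, and if the surviving peak matches the standard on both counts, record sulforaphane as present.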